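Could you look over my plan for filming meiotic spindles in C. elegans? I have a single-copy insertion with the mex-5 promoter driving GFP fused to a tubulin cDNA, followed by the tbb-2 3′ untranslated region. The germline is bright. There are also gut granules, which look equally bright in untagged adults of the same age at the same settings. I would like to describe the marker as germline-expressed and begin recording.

Go ahead. Germline transgenes deserve extra suspicion when they retain a gene's native introns, which may drive intestinal expression, possibly through GATA-factor sites. You used a cDNA, so there are no native introns to scan or replace. Your untagged adults also show the same granules, which supports the ordinary reading of autofluorescence.

Save a whole-animal image beside its control as routine documentation, since any construct can be misexpressed for other reasons. Then describe the marker as germline-expressed, choose the lowest illumination that resolves the spindle, and start filming the oocytes nearest the spermatheca.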